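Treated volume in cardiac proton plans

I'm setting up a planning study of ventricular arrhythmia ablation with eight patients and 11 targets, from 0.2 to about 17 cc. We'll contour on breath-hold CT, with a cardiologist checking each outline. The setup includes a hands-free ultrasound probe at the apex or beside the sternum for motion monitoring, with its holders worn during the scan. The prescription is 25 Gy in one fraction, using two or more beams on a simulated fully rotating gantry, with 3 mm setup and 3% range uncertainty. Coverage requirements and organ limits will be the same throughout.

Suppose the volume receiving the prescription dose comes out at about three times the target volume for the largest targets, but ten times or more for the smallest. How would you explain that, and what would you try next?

The natural explanation is geometry. Covering a target under setup and range errors means treating a shell around it, and that shell hardly thins as the target shrinks. You have 3 mm for setup, roughly 3 mm of range uncertainty at 10 cm depth, and some further spill because finite spots cannot shape the dose perfectly.

Treating the targets as spheres gives a rough check. A 17 cc target has a radius of 16 mm, and adding 5 to 7 mm gives about 39 to 51 cc, or two to three times its volume. A 0.2 cc target has a radius of 3.6 mm, and the same shell gives about 2.7 to 5 cc, or 13 to 25 times its volume. The small target has the worse ratio while exposing far less surrounding tissue.

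Could the ultrasound equipment be inflating the volumes instead? It would have to force poor beam angles or distort the CT along the beam paths enough to add several millimetres of spill. But the probe and holders occupy a limited patch of chest, the holders are visible on the scan, and a full gantry leaves many routes around them. With beams kept clear of the hardware, it should mainly alter where the entrance dose falls, and the shell already accounts for ratios of the size you describe.

So this is the expected effect of a nearly fixed margin. Next, I would report the absolute volume outside the target receiving 25 Gy, and plot the equivalent radius of the treated volume against that of the target, expecting a roughly constant offset. Then replan a small and a large target with smaller spots or apertures, and separately at 1 to 2 mm and 2% uncertainty. That will tell you whether sharper beams or better localisation would spare more myocardium.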